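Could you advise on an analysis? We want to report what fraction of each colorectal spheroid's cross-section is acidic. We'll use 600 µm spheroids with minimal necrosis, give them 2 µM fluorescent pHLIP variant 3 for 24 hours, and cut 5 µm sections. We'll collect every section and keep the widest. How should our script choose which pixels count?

Missing the centre is the usual danger with sections, but keeping the widest takes care of that.

Before writing the script, consider that your stain has hours to collect in a region that is hard to reach but good at keeping it. In that arrangement, signal needn't fade with distance from the bath, and separate bright areas can have separate causes. Your peptide apparently adsorbs at the surface, whereas it inserts into membranes in the acidic interior. A threshold just above background would count both and inflate the acidic fraction, while a script that rejects bright centres as debris would remove the real signal.

With this labelling, the core far outshines a moderate, nonspecific rim, and a trough lies between them at roughly 50-100 µm. The probable explanation is that retention more than makes up for slow entry.

Treat parallel spheroids with the non-inserting control K-pHLIP, and profile both in 20 µm depth bins after subtracting background. If the dyes differ, scale the control to match pHLIP at the rim, then subtract it. Find the trough in your own profiles, as its position may vary between lines, and count the area inside it where pHLIP rises and the control does not.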